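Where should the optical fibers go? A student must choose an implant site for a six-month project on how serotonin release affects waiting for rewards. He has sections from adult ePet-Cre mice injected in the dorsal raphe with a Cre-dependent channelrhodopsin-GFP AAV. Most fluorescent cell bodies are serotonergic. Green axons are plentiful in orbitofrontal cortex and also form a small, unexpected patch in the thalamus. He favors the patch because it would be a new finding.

The usual approach treats all green axons as serotonergic once the cell bodies pass inspection, but that inspection cannot identify any particular axon.

**1. How could the patch mislead him?**

Cre-dependent AAVs, even FLEX designs, can leak into neighboring non-serotonergic neurons. These may supply up to about a tenth of labeled ascending axons. If they converge on the patch, he could stimulate another pathway and credit serotonin.

**2. What should he do before implanting?**

He should stain both sites for GFP, serotonin transporter and serotonin, then acquire confocal stacks at 63×/1.4 and one Airy unit. A site qualifies only if either marker tracks its GFP axons from plane to plane. Specificity is colabeled GFP length divided by total GFP length, per site and mouse.

**3. What if the patch contains GFP-only fibers?**

They remain unconfirmed and cannot justify an implant. Weak staining is possible, so he should check neighboring serotonin axons at equal depth. How often leak creates false targets is unknown, so he should also inspect that spot in injected Cre-negative mice.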